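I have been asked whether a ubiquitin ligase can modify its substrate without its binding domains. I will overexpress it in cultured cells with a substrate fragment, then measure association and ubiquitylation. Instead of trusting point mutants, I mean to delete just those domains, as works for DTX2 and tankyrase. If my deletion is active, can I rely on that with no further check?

For overexpressed DTX2 in HEK293T cells, yes. Residues 176-622, lacking both WWE domains, bind tankyrase and monoubiquitylate a co-expressed fragment. The remainder is sufficient there, although the W24A/W114A mutant does not induce the modification and the bare catalytic core does not bind.

For my own ligase, deletion is also the right test, but I need to compare protein levels before I trust it. A weak construct could look competent just by being abundant. I will run wild type, point mutant, deletion and empty vector together at two or three doses, then compare activity above empty vector where soluble protein is equal. Co-immunoprecipitation will measure binding, and a tagged-ubiquitin pull-down blotted for substrate will measure modification, with an inactive ligase as a control.

If the deletion fails or needs extra protein, I cannot call the domains dispensable, and I must confirm folding before calling them required. Success would leave open whether the intact ligase uses them. If it works at equal levels, I will report the remainder as sufficient in this assay, whatever the point mutant does.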